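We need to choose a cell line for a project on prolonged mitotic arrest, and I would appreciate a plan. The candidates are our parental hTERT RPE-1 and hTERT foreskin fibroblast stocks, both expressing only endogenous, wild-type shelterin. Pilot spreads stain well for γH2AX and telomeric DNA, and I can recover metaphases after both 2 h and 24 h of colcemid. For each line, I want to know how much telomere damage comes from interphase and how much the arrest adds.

Your two harvests will answer this by the standard subtraction. Mitotic deprotection normally starts after roughly four hours of arrest, so foci at 2 h can be read as inherited. That reading becomes unsafe with shelterin mutants, since even one TRF2 substitution can apparently hasten deprotection, and each allele then needs its own interphase count. Both your stocks have unaltered shelterin, so you can proceed without that extra arm.

1. Set up three independent biological replicates of each line. Split each into two dishes, and keep them subconfluent so that plenty of cells enter mitosis.

2. Add colcemid at 100 ng/mL. Harvest one dish at 2 h and its partner at 24 h. Collect the medium too, because arrested cells detach easily.

3. Prepare and stain the spreads as in your pilot. Process each replicate's slides together and keep the imaging settings constant, so that staining differences do not look like accumulation.

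4. Code the slides and count γH2AX-positive telomeres per metaphase, using one rule for sister telomeres throughout. About 15 metaphases at 2 h and 30 at 24 h per line and replicate is workable.

5. Take each replicate's 2 h mean as its estimate of damage inherited from interphase.

6. Calculate arrest-induced damage as the 24 h mean minus the 2 h mean from the same replicate. Using the late count alone would credit the arrest with damage that was already present.

7. Plot both quantities for each line, showing all three replicate values and their mean. Base comparisons on the replicates, since metaphases from one dish are not independent experiments.

For your project, favour the line with a low early count and a large, reproducible increase. It will give you the clearest view of damage caused by the arrest.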